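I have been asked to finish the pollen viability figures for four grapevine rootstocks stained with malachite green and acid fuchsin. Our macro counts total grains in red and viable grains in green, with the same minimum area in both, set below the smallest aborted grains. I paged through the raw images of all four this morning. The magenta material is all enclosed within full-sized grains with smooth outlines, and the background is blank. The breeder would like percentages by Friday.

Is there any reason to alter the macro first? A shared minimum causes trouble when small fuchsin-stained blobs sit beside viable grains. They pass the low cutoff in green, add nothing in red, and push up the percentage for the genotypes that make them. In that case, green needs its own higher minimum.

That error requires small stained objects, though, and in these four rootstocks all the magenta is inside full-sized grains. Raising the green minimum to just under viable grain size would remove nothing. The existing value already keeps the aborted grains in the total, so I will leave it alone.

I will run the usual sequence of thresholding each channel, dilating, filling holes, eroding and applying the watershed. For each sample, I will add up images until I have about 1,000 grains, then take 100 × green count / red count. After my routine look at the outlines and a hand count for each rootstock, the figures can go to the breeder, labeled as viability by staining.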